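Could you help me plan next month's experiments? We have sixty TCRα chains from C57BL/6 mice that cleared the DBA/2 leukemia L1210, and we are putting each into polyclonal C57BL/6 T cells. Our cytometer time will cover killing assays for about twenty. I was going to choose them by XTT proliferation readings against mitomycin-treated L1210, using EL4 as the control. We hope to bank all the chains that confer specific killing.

A culture that barely proliferates against a tumor may still kill it well. Choosing on L1210 alone could cost you about half your killers, so add a splenocyte screen, which takes no cytometer time.

1. Arrest DBA/2 splenocytes, which match L1210's haplotype, and control C57BL/6 splenocytes with mitomycin C (25 µg/mL, 45 minutes, 37°C). After three washes, combine 300,000 with 100,000 responders per round-bottom well.
2. Run these beside your tumor plates for 72 hours, in 200 µL triplicates, on two independent occasions.
3. Judge the screens separately with ANOVA and Tukey's correction. Require an allogeneic response above the chain's backgrounds and above those of untransduced and vector-only cells.
4. **Give a cytometer slot to any chain positive in either screen.**
5. Coculture those cells with untreated fluorescent targets (2:1, 24 hours), and measure the fraction of targets taking up propidium iodide. Bank only chains that significantly outperform control T cells on L1210 and spare EL4, since spleen responses can reflect antigens the leukemia lacks.

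Evidence for the size of the benefit is limited, and your splenocyte-only killers will show what it is for L1210. Reserve a few slots for chains negative in both screens.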